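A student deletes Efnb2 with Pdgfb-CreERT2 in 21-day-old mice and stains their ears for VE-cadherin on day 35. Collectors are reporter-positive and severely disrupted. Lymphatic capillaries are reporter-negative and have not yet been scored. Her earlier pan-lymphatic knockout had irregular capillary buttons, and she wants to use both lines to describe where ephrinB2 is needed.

1. What should she expect in the unscored capillaries?

Their buttons are likely to be disorganized too. Draining into damaged collectors for this long can suffice, without recombination or further insult.

2. How should she check?

She should compare button length, spacing and orientation per mouse against capillaries from tamoxifen-treated Cre-negative littermates. How many junctions will change is unknown.

3. Does her earlier knockout prove that capillaries need their own ephrinB2?

No, because it also targeted collectors. That claim requires capillary-restricted or sparse deletion that leaves collectors healthy.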